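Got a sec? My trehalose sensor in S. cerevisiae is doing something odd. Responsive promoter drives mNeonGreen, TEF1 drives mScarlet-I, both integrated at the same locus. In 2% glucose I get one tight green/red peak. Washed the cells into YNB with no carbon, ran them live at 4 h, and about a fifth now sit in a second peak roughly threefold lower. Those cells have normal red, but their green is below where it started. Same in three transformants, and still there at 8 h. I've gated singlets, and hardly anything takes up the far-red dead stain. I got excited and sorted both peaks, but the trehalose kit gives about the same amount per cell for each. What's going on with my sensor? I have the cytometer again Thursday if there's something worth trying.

My best bet is that the low cells have acidified and quenched their mNeonGreen. Without carbon, yeast struggle to pump out protons, and a subset acidifies strongly while still excluding dead stain. Despite similar commonly quoted pKa values, mNeonGreen dims in those cells while mScarlet-I stays bright, splitting the ratio. Switching off a promoter wouldn't push a stable protein below its starting level in cells that are barely dividing, and equal trehalose also points to the readout.

The runner-up is selective degradation of green, mainly if it carries a degron.

On Thursday, split a 4 h starved culture, keep one tube untreated, and try these:

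- Clamp the pH. Incubate for 20 to 30 minutes in 100 mM phosphate at pH 7.5 with 2 mM 2,4-dinitrophenol, treating unstarved cells alongside. If the low peak rises and merges, it's pH.
- Add back 2% glucose with 100 µg/mL cycloheximide, and read at 2, 5 and 15 minutes. This is the quickest test, since glucose restores pH within minutes and recovery without translation means the protein was there all along.
- Starve a parallel culture in YNB buffered to pH 7, which should largely prevent the split.

If the peaks merge, put mScarlet-I behind your responsive promoter and divide red height by forward scatter (FSC-H) in unbudded singlets, letting size stand in for general expression. Just swapping the colors would make acidic cells read falsely high. Revalidate the sensor, and check in your existing starved files that TEF1 red tracks FSC-H and red/FSC-H gives one peak. Acid-tolerant mTurquoise2 is another option if you have a violet laser.

Until then, clamp samples before reading. That is better than buffering the culture, which can change the starvation response itself.

If the low peak survives clamping, sort both populations and blot for mNeonGreen, using mScarlet-I as the reference. Less green protein would point to turnover, so remove any degron or move to the red readout.

Also, run unstarved cells through the trehalose kit, with a no-trehalase blank. Abrupt carbon removal leaves little to make trehalose from, so growth through the diauxic shift is a better positive control for your sensor.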